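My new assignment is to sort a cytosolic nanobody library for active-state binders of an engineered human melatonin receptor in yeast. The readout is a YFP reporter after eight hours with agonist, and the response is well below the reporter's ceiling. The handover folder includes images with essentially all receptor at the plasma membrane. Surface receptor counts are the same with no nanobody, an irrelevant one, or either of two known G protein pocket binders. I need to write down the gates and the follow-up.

A hasty plan that chased bright cells would spend the sort on reporter noise and unwanted activators. Pocket binders can brighten yeast when the receptor traffics poorly and a coexpressed stabilizer apparently brings more to the surface. This receptor is already there, and known binders leave its surface count unchanged. Output scales roughly as surface receptor times signaling retained per receptor. With the first factor fixed, competition should make cells dim, so I will run the ordinary inhibition screen.

I will run the two binders and the irrelevant nanobody in the library vector at zero and maximal agonist. Then I will set the dim gate where binder cells are most enriched over control cells. I will sort live, nanobody-expressing single cells with agonist present, regrow them, and repeat.

Cells that lose the receptor or reporter will also be dim, so I will retransform each candidate into fresh yeast. Those that still inhibit must spare an unrelated receptor and increase agonist affinity before I call them active-state binders.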